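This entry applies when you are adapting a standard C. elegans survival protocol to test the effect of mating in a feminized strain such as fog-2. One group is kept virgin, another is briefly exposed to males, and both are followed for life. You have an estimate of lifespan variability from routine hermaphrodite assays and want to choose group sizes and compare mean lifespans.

The virgins have no sperm at all, which makes routine hermaphrodite loss rates a poor guide. More than half may extrude the intestine through the vulva, while drying on the plate wall removes very few. Short exposure to males all but ends these ruptures, yet even 24 hours can leave about half the females to die from internally hatched young.

To avoid running short, take these steps.

1. Estimate the age-related deaths needed per group as 16 × (standard deviation/difference)², which gives 80% power at two-sided 5% significance.
2. Divide by 0.40–0.45, the share expected to die of old age, or by 0.33 for a safer margin. This is the largest correction.
3. Add animals to replace those that fail to mate.
4. Agree on a definition of rupture, then date and classify every loss in a full-lifespan pilot. The evidence is limited and laboratories disagree, so substitute your own rates.

When analyzing, list exclusions by cause for each group, even if the totals match. State that the means describe only animals spared rupture and hatching. Since censoring can also mislead, check whether the conclusion holds when both events count as deaths.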